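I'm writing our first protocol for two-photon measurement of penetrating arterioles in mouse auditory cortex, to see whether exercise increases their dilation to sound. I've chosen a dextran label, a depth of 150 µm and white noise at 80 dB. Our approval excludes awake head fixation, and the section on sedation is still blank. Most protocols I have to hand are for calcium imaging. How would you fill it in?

Start by asking what those protocols were selected to protect. A method refined around one readout can carry side effects that its users never see, because they fall on something nobody was recording.

Calcium imagers choose drugs that keep neurons responsive. You also need the vessel wall to answer those neurons. If a borrowed sedative stopped it, runners and sedentary mice would look alike, and you would miss any benefit of exercise.

The one to watch is chlorprothixene. Under it, sound-evoked dilation can be close to absent even though wide-field calcium responses appear fine. The cause isn't established, and other groups' experience is mixed, so build in a test.

Write in a brief induction followed by about 1% isoflurane for every mouse, and exclude chlorprothixene, whose effect may persist in combination. Expect dilation to be delayed but maintained or amplified. Avoid drifting past about 1.5%, where it reportedly weakens. Once resting diameter is constant, try 2-second bursts in a few sedentary mice, note when the peak arrives, and make sure that it rises clearly above silent trials.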